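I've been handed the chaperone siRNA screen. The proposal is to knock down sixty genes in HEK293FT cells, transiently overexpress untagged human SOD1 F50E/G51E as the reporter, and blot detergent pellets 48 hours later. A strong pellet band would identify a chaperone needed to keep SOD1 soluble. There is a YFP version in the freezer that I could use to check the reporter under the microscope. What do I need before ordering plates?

I need to know how much reporter pellets with every chaperone still present. Overexpressed F50E/G51E reaches roughly A4V's level of insolubility by 48 hours on its own, so the proposed rule could score even control wells as hits. The YFP version would falsely reassure me, since that fusion looks soluble.

I'll express the untagged reporter, wild type and A4V separately under the screen's conditions, including control siRNA, DNA dose, detergent and harvest time. I'll blot supernatants too, and compare pellet-to-supernatant ratios from three repeats.

If the reporter sits far above wild type, I'll turn expression down. I can't count on that rescuing it, so the lower dose gets the same comparison. If we keep a reporter with a high baseline, each knockdown needs matched controls at 24 and 48 hours instead of one background number, and a hit would mean only that existing insolubility changed. Any claim that it had joined another protein's aggregates would need separate evidence of association.

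The three-construct pilot goes first, and the plate order waits for it.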